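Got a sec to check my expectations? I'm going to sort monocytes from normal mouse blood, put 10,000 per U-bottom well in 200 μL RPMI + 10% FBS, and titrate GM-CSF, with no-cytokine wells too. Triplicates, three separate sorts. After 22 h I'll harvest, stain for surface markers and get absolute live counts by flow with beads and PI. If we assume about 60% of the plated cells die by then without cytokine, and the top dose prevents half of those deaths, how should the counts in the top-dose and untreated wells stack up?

Without cytokine, losing 60% of 10,000 cells leaves about 4,000 alive. Preventing half of those 6,000 deaths saves another 3,000 at the top dose.

Since GM-CSF is also a growth factor, I'd ask whether division could add to that count. It would take a sizeable share of the cells completing a cycle within 22 hours. Monocytes from normal mouse blood are almost all out of cycle, and any that responded by re-entering it would have little time to reach mitosis. Even if a few percent divided, that would add roughly a couple of hundred cells against a difference of 3,000, so you can read the gain as survival.

The beads give you absolute numbers, so dead cells that have disintegrated won't distort the comparison. Harvest losses may lower both counts somewhat, but you should expect about 7,000 live cells per top-dose well against 4,000 per untreated well, or roughly 1.75 times as many with GM-CSF.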